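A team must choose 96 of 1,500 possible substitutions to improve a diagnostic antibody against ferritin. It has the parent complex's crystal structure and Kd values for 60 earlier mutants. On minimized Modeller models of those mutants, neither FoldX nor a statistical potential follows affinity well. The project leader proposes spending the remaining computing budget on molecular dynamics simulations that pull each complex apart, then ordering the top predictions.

Question 1. Do the results justify abandoning the fast scores?

Answer. No. Each score was tested only in combination with Modeller. Defects common to its models survive averaging, and side-chain repair cannot correct a backbone. Another builder may as much as double a correlation, while costly simulations need not do better. Support for that gain comes from one antibody, so the team must check its own.

Question 2. What should happen before the budget is committed?

Answer. Reserve some measured mutants for validation. Generate about 20 structures per variant, parent included, in both Rosetta and Modeller, using one template and one minimization protocol. Run each score with its own preparation, average per variant, and correlate with ΔG = RT ln Kd. Compare the builder–score combinations by bootstrapping over variants, then test the leader on the reserved mutants.

Question 3. How should the 96 be chosen?

Answer. Rank the candidates using the validated score and the builder it was validated with. Fill the plate with favorable substitutions spread across positions and chemistries, because individual predictions will still often fail.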